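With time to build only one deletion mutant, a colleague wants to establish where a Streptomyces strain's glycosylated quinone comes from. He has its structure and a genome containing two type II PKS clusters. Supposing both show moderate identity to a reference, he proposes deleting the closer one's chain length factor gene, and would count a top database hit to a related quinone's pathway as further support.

This risks spending his only mutant on the wrong locus. As griseusin in Streptomyces shows, the actual producer can be the poorer match at each core gene, while the related compound's pathway turns up only among the other cluster's top hits.

He should try mapping the distinctive sugar's genes by tblastn, using characterized enzymes against the whole genome. If only one candidate combines them with a ketosynthase, chain length factor and acyl carrier protein, his opening hypothesis should be that it both builds and decorates the quinone. He should then compare the two ketosynthase transcripts in matched producing and nonproducing cultures.

Is that sure to work? No. He can rely on the fact that ranking can mislead, but labs' results disagree, which is why he must check his own strain. Following the sugar genes is only worth a try, as its predictive value isn't established. Firm evidence comes from product loss and rescue by complementation. He should spend his deletion on the cluster whose transcript alone follows the quinone, and build the complementing plasmid alongside it.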